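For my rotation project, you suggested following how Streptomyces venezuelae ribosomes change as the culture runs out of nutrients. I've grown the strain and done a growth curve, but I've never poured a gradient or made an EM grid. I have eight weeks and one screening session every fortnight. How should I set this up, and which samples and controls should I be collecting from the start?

Build the project around sucrose gradient profiles at four stages, and use EM on the most informative samples. From your growth curve, choose mid-exponential growth, the slowdown, early stationary phase and about a day later. Aim for three independent cultures in the same medium.

Spend weeks one and two learning gradients on spare exponential cells, with someone experienced supervising the ultracentrifuge, and use the first session for negative stain practice. Bank the time course by week three and run one full series by week four, comparing exponential and stationary samples in session two. Weeks five and six are for replicates and imaging any new peak. Keep the last session for repeats, or supervised cryo grids if things go well.

Start with 50 to 100 mL per sample, taking more at the earliest point. Chill rapidly, pellet, and freeze in liquid nitrogen as two portions. Each time, record OD and pellet weight, save spent medium and a small pellet for proteomics, and take a phase contrast picture. S. venezuelae can sporulate in liquid, and spores resist lysis, so late samples may mostly report on the remaining mycelium.

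Lyse cold in 20 mM HEPES pH 7.5, 100 mM ammonium chloride, 10 to 15 mM magnesium acetate and 1 mM DTT, keeping everything RNase-free. Load about 10 A260 units of cleared lysate on 10 to 40% sucrose, and spin in an SW41 at 35,000 rpm for about 2.5 hours at 4 °C. Compare subunits, 70S, any 100S and polysomes as fractions of total ribosomal area. For staining, remove the sucrose and start at an A260 of about 0.5.

Include an aliquot of one reference lysate in every spin, and borrow known good ribosomes as a grid control. Two translating ribosomes on one mRNA sediment near 100S, so check any such peak with mild RNase treatment, which should collapse polysomes while largely sparing hibernating dimers. Freeze all your fractions, because ribosomes can also hibernate as 70S.

Don't assume exponential 70S is a dimer-free EM control. Streptomyces has the long form of hibernation promoting factor (HPF), which may pair ribosomes after fractionation. That is uncertain in your species, so check 70S grids too for pairs consistently joined at their 30S subunits. An hpf deletion strain is the better negative control, if you can borrow one.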